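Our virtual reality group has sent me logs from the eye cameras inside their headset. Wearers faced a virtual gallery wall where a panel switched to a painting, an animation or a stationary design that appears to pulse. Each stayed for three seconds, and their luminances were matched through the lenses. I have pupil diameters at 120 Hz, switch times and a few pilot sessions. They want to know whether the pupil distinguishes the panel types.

A headset still measures the same pupil, which may distinguish matched images within half a second. If I waited out the light reflex, a brief constriction to the pulsing design could vanish from my score.

So I'll take baseline-corrected means from switch to offset, then compare within wearers the slope of diameter against time at about 400-650 ms. A downward slope means constriction. That interval rests on little evidence, and the pilots will show whether it suits this display. Blaming perception would require, at least, similar non-pulsing designs matched for contrast and spatial frequency.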